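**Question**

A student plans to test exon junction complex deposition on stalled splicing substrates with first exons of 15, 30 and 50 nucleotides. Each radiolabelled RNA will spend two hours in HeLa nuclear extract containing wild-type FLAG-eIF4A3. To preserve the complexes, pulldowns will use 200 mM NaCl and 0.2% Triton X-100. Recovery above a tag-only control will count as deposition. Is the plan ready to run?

**Model answer**

The conditions were chosen to protect a signal whose fragility is only assumed. Anchored signals often endure treatments that remove their background, so gentleness can sacrifice specificity needlessly. In nematodes, for example, a dip in near-boiling water removes most gut autofluorescence, for unknown reasons, while membrane-anchored reporters generally stay bright.

Here the anchored signal is the deposited complex. The background is eIF4A3 associated with stalled RNA, probably through spliceosomal proteins. Mild buffer keeps both, so even the 15-nucleotide exon will score positive, although it has no deposition site 20–24 nucleotides upstream of the junction. The plan overstates deposition and needs revising.

Once MAGOH–Y14 has locked eIF4A3 around RNA, the assembly resists 1% Empigen BB, whereas the looser association does not. No crosslinking is required. The student should divide each reaction, keep one half in mild buffer, and add 1% Empigen to the other for binding and all washes. A parallel FLAG-Y14 reaction provides confirmation, because this indirectly bound subunit also retains RNA in Empigen. The shortest substrate should appear only with eIF4A3 in mild buffer, and only detergent-resistant recovery should count as deposition.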